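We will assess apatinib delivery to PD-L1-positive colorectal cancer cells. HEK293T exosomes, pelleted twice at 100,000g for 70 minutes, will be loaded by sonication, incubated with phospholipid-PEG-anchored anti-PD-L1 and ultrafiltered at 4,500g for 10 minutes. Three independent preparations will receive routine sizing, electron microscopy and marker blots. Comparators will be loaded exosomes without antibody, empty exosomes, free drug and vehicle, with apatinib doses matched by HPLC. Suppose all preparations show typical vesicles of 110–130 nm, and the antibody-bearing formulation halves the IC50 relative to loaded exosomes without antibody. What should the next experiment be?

Let's follow a vesicle through the process. It is pelleted twice, opened by sonication and pressed against a filter, so it could aggregate or leak. But both loaded formulations share the harshest steps, their sizes and morphology are similar, and doses are matched by HPLC. Provided we measure the final material, we would need a large, selective change in drug retention to explain a twofold shift, which seems unlikely.

Next, the antibody arrives with a lipid-PEG anchor, which could itself alter uptake or release. Unattached IgG may also survive ultrafiltration, since common membranes retain it. Without T cells, free anti-PD-L1 should do little killing and would more likely compete with targeting. The anchor effect is more plausible, and we can test it directly.

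We have encouraging evidence of improved delivery, so our next experiment should ask whether it depends on PD-L1. We compare anti-PD-L1 exosomes with identically processed, isotype-bearing exosomes on the parental cancer cells and a PD-L1 knockout, adding excess free antibody as a competition arm and drug-free anti-PD-L1 exosomes as a toxicity control. We measure intracellular apatinib after a short exposure and wash, alongside IC50. Targeting predicts greater uptake and roughly twofold greater potency in parental cells, with both advantages lost after knockout or blockade.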